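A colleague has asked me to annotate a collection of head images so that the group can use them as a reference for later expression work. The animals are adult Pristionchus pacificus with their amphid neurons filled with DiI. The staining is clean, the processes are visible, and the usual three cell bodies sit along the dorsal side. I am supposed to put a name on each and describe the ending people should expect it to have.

What catches my attention is that these are Pristionchus, and my sense of "usual" comes from C. elegans. A staining pattern can survive even when the neurons producing it change, so I cannot just write ASK, ADL, ASI. I will locate ADL first, looking for the axon that stays out of the amphid commissure and branches dorsally and ventrally after entering the nerve ring laterally. I expect it at the rear, with ASK in the middle and, provisionally, ADF in front. That front cell should then end in twin cilia rising from a swollen base.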